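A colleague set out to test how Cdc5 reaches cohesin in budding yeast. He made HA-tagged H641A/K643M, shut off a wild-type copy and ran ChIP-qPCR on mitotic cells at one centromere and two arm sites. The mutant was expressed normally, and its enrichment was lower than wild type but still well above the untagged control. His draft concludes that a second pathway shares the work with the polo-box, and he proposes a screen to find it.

Both of his substitutions lie in the phosphate pincer, leaving the rest of the peptide-binding cleft intact. This allele binds phosphopeptides poorly in vitro, yet it should keep roughly 50–70% of its signal at cohesin in cells. His leftover enrichment is therefore expected even when recruitment depends almost entirely on docking. That range is approximate and the reason for the persistence is untested, so he should settle the matter in his own strains before screening.

1. Above all, build the cleft allele W517F/V518A/L530A, which nearly abolishes recruitment. W517F/H641A/K643M is another strong choice. Carry the existing mutant along as a partial loss of function.

2. Express each tagged allele from the CDC5 promoter and retain the repressible wild-type copy, since W517F/V518A/L530A cannot keep cells growing. Arrest in G1, repress for about 30 minutes, and release into a G2/M block with repression maintained.

3. Add more arm cohesin sites. The centromere is a weak reporter because it has little Cdc5 for the amount of cohesin present.

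4. For every site, use ChIP/input values to calculate the retained fraction, (mutant − untagged)/(wild type − untagged).

5. Blot the new mutants beside wild type. Changing hydrophobic residues may disturb folding, so a vanished signal does not by itself establish a need for phosphorylation.

6. Test the partner by replacing groups of candidate priming residues with alanine. Removing Scc1's Cdk consensus sites leaves recruitment intact, so he should mutate serines 183, 194, 195, 219 and 220 together. He must verify that this Scc1 still binds chromosomes and then repeat the Cdc5 ChIP.

If both the cleft allele and the Scc1 mutant clear Cdc5 from the arm sites, docking accounts for recruitment there and the screen loses its rationale. That conclusion would apply to cohesin sites only, because subtelomeric Cdc5 survives the triple cleft mutation.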